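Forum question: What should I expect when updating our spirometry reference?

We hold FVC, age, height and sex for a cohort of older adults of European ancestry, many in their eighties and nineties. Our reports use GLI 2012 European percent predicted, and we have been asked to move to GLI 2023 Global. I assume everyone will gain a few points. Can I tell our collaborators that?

Best answer: Check first, because your oldest participants may lose points. At average height, GLI 2023 predicts a larger FVC than any 2012 group beyond about 78 in women and 91 in men, and sooner in taller people.

Each ancestry group received one weight per sex regardless of age, leaving Europeans dominant among the oldest data. The curve apparently absorbed that shift as slower decline, and because it was refitted, the old predictions do not bound it.

Evaluate both equations over your ages and heights, by sex, and find where they cross. Then calculate, for each person:

New percent predicted = old percent predicted × old prediction / new prediction.

Younger adults gain, people near the crossing barely move, and people beyond it lose. With many very elderly women, your mean could fall.

Also run GLI 2012 Other, which averages the four groups while preserving their age trajectory. If conclusions differ, report it alongside the recommended GLI 2023. Both rest on sparse data in the very old, so neither is known to describe healthy aging better.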